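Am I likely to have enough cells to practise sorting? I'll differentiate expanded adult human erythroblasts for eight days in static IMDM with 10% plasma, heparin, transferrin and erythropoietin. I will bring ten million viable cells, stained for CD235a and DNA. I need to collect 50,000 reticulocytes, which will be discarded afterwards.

Any yield forecast depends on the background recipe, which can lower output in every run without attracting notice. Yours probably will. IMDM gives about 20–30% enucleation on day 8, plasma notwithstanding. For reasons unknown, human plasma-like medium with erythropoietin, holo-transferrin and 2% serum gives over 50%.

That gap matters when you are measuring the cells' potential, or when reticulocytes are scarce. You need only 0.5% of your sample. Even 20% enucleation provides two million reticulocytes, forty times your target, so either medium gives the same answer. Expect plenty. Keep your IMDM recipe, and sort the CD235a-positive, DNA-negative population as planned.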